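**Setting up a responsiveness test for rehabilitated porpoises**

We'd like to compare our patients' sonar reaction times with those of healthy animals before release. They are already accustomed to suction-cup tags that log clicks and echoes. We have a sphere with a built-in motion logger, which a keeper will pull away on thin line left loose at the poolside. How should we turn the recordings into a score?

**Best answer**

Tag novelty would be many people's first objection, but your animals are used to wearing them.

Think about when the test really starts. If equipment has to take up looseness before delivering a stimulus, a score counted from its first twitch partly measures the equipment.

Your logger will record the line tensing and the sphere turning, possibly 100 ms before the range reverses. Those movements leave the echo nearly untouched and are probably missed. Added to a 50–150 ms response, they could make a fit porpoise look impaired.

Start from what the patient hears. Make an echogram from audio filtered to 100–250 kHz, and set zero at the corner of the V, where distance to the sphere switches from shrinking to growing. Have keepers pull smartly enough to outpace the animal, and drop indistinct turns. Across trials, score the first 50 ms bin after zero in which click intervals lengthen more often than chance. Treat the healthy animals identically, and use the logger to match the groups for pull strength.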